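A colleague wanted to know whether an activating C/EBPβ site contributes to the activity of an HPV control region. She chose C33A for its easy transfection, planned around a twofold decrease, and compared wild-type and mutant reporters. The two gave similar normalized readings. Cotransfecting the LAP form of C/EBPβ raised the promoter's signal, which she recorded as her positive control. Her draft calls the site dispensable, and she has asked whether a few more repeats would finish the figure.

Further repeats in C33A are unlikely to change anything. Similar readings are expected in that line even for HPV18 or HPV33 mutations that cut activity about fourfold in HeLa. C33A has little or no BRM and BRG1, the SWI/SNF ATPases that help C/EBPβ activate transcription, and this may be why. Her twofold assumption required a host that uses the site, and the LAP result does not establish one, because an overexpressed factor may act indirectly. A working repressive site would not establish it either.

She should begin again with the choice of cells. Immunoblots or expression data will show whether the coactivators are present, and a blot will give the balance of activating LAP to inhibitory LIP. She should then run her two plasmids in C33A and HeLa in parallel, ideally with primary keratinocytes too. A mutant of an established activating site should replace LAP as the control.

For the measurement, I suggest 25 to 200 ng of reporter per well of a 96-well plate, with constant normalizer. Each construct's area under the normalized dose-response curve is then expressed relative to wild type in that cell type.

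The pilot supplies s, the standard deviation of log2(mutant/wild type), for each host. Detecting a log2 effect d with 80% power at two-sided 5% takes roughly 8(s/d)² + 2 independent experiments. For C33A, she should fix an equivalence margin beforehand and see whether the 90% confidence interval lies inside it.

Finally, she should confirm in vitro that the mutation eliminates binding. If it does, and the plasmids separate in HeLa, the draft should say that the site's contribution depends on cell type.

My expectation rests on limited transient reporter evidence, and not every lab sees the same thing, so she needs that parallel comparison to check it. Attributing the difference to SWI/SNF would additionally require restoring BRM or BRG1.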